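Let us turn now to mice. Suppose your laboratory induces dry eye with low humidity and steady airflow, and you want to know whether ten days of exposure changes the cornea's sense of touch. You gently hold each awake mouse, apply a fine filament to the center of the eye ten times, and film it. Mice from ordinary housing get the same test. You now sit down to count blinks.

A blink that begins while a filament is pressing and one that begins after it leaves are separate observations, and their frequencies can move in opposite directions. In rats shortly after tear gland removal, pressure blinks can decline while release blinks become common. Add them together, and a less responsive eye looks more responsive. The evidence is narrow even in rats, so you must check your mice.

Find the frame of contact and the frame of departure, because a stopwatch started at contact cannot tell you when the tip left. Ask whether the lids started closing between those frames. Then ask whether a new closure started right afterward, within perhaps half a second, a limit you settle on blinded pilot footage.

Imagine that three of ten touches bring a pressure blink and four others bring only a release blink. Sensitivity is 30 percent, release-only is 40, and combined is 70. Against controls near 50, pooling would flip your conclusion. So report all three, and compare with equally long periods without touching. If release blinks prove rare, the distinction will matter little.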